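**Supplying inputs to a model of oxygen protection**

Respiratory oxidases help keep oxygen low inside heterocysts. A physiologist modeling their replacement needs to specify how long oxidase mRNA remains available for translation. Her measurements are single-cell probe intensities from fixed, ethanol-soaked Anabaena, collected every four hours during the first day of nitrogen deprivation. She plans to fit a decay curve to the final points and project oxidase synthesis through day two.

Measure the second day before fitting anything. With prolonged ethanol permeabilization, a signal that is dependable through roughly 20 hours may vanish at 24 yet reappear in mature heterocysts near 48. Extrapolating the drop could wrongly eliminate oxidase synthesis from the model.

Collect through 48 hours, establishing maturity from envelope thickness and pigment loss so that late positives are not mistaken for young cells. Wherever a ribosomal RNA probe also fails, enter the value as missing and use an independent transcript measurement. Temporary probe exclusion is likely but unproven, so map its timing in your own strain.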